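In mapping where proteins bind RNA, a nitrocellulose membrane is meant to catch crosslinked complexes and let loose RNA escape. I read that some products hold on to RNA that was never crosslinked. Nobody knows how, but the bound signal comes out too high.

Electron microscopists have similar trouble with the plastic film on their grids. Blocked only in the cold, it can still trap microtubules on warming, and their chance contacts with the specimen look like association. Each method treats a solid as a bystander when it is retaining part of the sample.

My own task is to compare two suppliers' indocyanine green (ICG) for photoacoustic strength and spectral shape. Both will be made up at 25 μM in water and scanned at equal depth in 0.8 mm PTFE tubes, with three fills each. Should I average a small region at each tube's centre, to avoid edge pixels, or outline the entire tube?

Choosing the centre presumes that a dilute solute stays evenly spread beside a large surface. The wall is my membrane or film, and the dye is what it may retain. Aqueous ICG does adsorb to PTFE, where it seems to aggregate. A central region would miss that dye while catching some blurred rim signal, so I could call a batch weak merely because more of it sat at the edge.

I'll outline the entire tube, wall included. Even then, I expect a ring, more nearly equal bands and a peak about 20 nm redder than in a cuvette, because this surface alters what it holds. Before drawing any regions, I'll compare the cross-sections with identical tubes of water and absorbance-matched copper and nickel sulfate, scanned alongside. I'll subtract background, calibrate on copper and check nickel against its cuvette curve. If nickel agrees and only the dyes form rings, I'll label the results as ICG on PTFE and compare the suppliers' free-dye spectra by cuvette.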